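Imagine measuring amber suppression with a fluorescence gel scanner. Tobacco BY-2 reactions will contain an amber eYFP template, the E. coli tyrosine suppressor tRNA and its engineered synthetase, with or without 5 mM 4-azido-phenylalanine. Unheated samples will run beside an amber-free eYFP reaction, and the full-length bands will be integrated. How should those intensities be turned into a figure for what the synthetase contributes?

Subtracting the no-analogue lane would overcredit the synthetase. This lysate makes fluorescent reporter from the tRNA and analogue without added enzyme, giving a blank-corrected band intensity H. Adding enzyme changes that by G, so the complete lane contains C = H + G.

Withholding analogue abolishes the whole band, so that subtraction returns H + G. Withholding only enzyme leaves H, giving G = C − H. Dividing by the amber-free band, R, yields (C − H)/R.

Load a no-synthetase lane on each gel, and credit the enzyme only when this quantity is reproducibly positive.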